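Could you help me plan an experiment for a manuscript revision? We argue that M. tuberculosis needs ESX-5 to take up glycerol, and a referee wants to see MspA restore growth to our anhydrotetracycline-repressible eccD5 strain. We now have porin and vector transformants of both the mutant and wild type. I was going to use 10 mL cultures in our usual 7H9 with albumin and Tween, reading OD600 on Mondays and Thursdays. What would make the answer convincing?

Your most useful change is to keep both copper and zinc out of the recipe. Each, at its ordinary 7H9 level, can delay an MspA-expressing eccD5 mutant, so even a copper-free version could give the referee a misleadingly weak rescue. The porin probably admits metals that these cells cannot detoxify, although that is unproven.

First, make up a litre with Na₂HPO₄ (2.5 g), KH₂PO₄ (1 g), monosodium glutamate (0.5 g), ammonium sulfate (0.5 g), MgSO₄·7H₂O (50 mg), pyridoxine hydrochloride (1 mg), biotin (0.5 mg) and CaCl₂ (0.5 mg). Supplement it with 0.5% glycerol and 0.01% tyloxapol, reserving some without glycerol. Do not add iron, albumin or Tween. Allow for slower growth and lower plateaus, and judge strains only against others in the same broth. Should growth be too weak, put back ferric ammonium citrate at 40 mg/L, because iron does not share the problem.

Second, split all four transformants into treated and untreated arms under identical selection. Kanamycin can chelate copper and mask sensitivity. Give the treated arms three days in 100 ng/mL anhydrotetracycline, then wash everything, dilute to OD600 0.01 and maintain the drug with weekly replenishment.

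Third, set up bottles with copper alone, zinc alone and iron alone, each at its 7H9 concentration. My advice rests on a single conditional strain grown on glycerol, and no toxic threshold is known. Watch the untreated mutant particularly closely. If it lags with MspA compared with vector, suspect metals, however well wild type with MspA is doing.

Finally, claim rescue if the treated porin mutant grows like the untreated controls, the treated vector mutant stays arrested, and the bottles lacking glycerol show no growth. Supply an immunoblot proving that EccD5 stayed depleted and a lipid analysis showing PDIM, since losing it also makes cells more permeable. Be cautious about late outgrowth, which could come from adaptation or suppressor mutations.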